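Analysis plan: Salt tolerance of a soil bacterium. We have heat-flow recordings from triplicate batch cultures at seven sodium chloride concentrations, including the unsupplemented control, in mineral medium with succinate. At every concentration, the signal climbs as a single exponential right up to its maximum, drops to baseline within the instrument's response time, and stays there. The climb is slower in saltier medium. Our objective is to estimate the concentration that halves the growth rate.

The endpoint will be the ordinary exponential growth rate. That measure can mislead when a culture enters later metabolic phases with their own sensitivities, or when partial nutrient saturation lets a change in affinity offset a change in maximal rate. Shoulders, further peaks or gradual rounding would therefore call for fitting each phase against cumulative heat. Our recordings show one phase that stays exponential until it stops. Growth is effectively nutrient-saturated throughout, and one rate describes it.

We will subtract the baseline and regress the natural logarithm of heat flow on time, leaving out thermal equilibration and the final drop. The slope is the growth rate. We will inspect residuals for curvature and confirm that a shorter window gives a similar slope.

Each rate will be divided by the control mean, and a dose-response curve will be fitted to these ratios. We will report the concentration giving a ratio of 0.5, with its confidence interval, as the IC50 for exponential growth rate on succinate.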